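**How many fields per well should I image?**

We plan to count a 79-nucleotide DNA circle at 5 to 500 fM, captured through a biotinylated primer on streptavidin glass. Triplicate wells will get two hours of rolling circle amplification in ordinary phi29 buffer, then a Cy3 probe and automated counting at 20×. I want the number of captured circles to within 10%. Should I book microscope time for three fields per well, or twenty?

**Best answer**

Either choice assumes that every molecule becomes exactly one countable object. Wherever a signal is spread thinly and unevenly, some objects fall below threshold and others are counted in pieces. More sampling just estimates that biased count more precisely.

Your objects are long DNA strands, and in ordinary buffer they sprawl over streptavidin glass as faint shapes with several peaks. Expect a low count overall, with some circles scored twice. Twenty fields could agree well and still miss by far more than 10%.

Include 15% PEG 4000 during amplification, which gives about one bright, round spot per captured circle, probably by keeping the growing strand from sticking to the surface. Compaction oligonucleotides work far less well. Per 50 µl, use 15 µl of 50% PEG 4000, 5 µl of 10× buffer, 1.25 µl of 10 mM dNTPs, 1 µl of phi29 polymerase (10 U/µl) and 27.75 µl of water. Then book for at least three fields per well, adding more in sparse wells until you have several hundred spots.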